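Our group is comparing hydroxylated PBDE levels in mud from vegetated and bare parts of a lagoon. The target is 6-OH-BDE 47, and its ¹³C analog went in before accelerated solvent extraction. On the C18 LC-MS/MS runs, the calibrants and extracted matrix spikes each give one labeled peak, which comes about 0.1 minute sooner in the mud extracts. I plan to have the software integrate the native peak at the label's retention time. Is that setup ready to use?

Yes, go ahead. One-peak integration loses signal for 6'-OH-BDE 100, because extraction promotes conversion of both analyte and label into an earlier-eluting product whose area has to be included. Other congeners merit that treatment only if extracted spikes behave likewise. Yours is 6-OH-BDE 47, and its label remains a single peak after extraction, with a small shift consistent with matrix effects.

Center each injection's window on the label, require the confirmation transition, and apply your calibration to the native/labeled area ratio. Report dry-weight concentrations together with spike recoveries.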